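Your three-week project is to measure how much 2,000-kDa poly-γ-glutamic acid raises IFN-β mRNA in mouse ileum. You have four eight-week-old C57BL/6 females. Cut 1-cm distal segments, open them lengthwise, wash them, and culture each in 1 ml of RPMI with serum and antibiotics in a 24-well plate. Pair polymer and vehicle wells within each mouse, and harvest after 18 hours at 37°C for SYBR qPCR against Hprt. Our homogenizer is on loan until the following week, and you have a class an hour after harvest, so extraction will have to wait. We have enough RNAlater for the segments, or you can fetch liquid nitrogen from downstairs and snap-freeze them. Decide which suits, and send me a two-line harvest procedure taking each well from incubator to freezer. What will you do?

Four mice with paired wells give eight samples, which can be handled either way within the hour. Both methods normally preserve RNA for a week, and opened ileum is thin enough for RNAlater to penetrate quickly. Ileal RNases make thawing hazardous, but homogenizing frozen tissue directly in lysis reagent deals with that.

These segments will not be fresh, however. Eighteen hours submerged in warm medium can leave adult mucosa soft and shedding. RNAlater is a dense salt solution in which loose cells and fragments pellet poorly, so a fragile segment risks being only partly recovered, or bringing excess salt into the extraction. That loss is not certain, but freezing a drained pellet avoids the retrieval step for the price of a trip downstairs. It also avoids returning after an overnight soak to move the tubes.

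Shedding also means that each well may hold two different tissues by morning. The loose part would be mostly villi, with their epithelium and immune cells, and the piece left behind mostly crypts and deeper wall. There is no reason to assume that they respond alike. Separate RNA samples can always be combined later, but material frozen together cannot be sorted again, so the choice has to be made at harvest.

That justifies two tubes per well without saying where the signal lies. Only experiment supplies that part, and the limited evidence so far is that IFN-β induction can be detectable in the shed villi alone. Mixing them with the wall could then obscure it. Running the qPCR on each fraction against its own vehicle control will show whether that holds here.

Snap-freezing is the better fit, with nitrogen fetched and sixteen tubes labelled before harvest.

On ice, lift out each segment, rinse it in 1 ml of cold PBS and snap-freeze it alone, then spin the rinse with all of that well's medium at about 500 g for five minutes at 4°C.

Drain and snap-freeze the pellet in its own tube, and keep both fractions at −80°C until they go frozen into lysis reagent.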